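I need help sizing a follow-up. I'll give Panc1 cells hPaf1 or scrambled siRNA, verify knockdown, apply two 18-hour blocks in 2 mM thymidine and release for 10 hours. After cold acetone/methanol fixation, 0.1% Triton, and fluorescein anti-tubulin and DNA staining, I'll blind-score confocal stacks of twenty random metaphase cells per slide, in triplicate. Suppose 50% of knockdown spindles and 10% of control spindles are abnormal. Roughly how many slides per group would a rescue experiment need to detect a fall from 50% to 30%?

A single optical section could make a tilted, normal spindle look defective, but you are scoring stacks, blind, so a pole outside one plane appears in another. The 50% is a sound starting point.

For 50% versus 30%, with two-sided alpha of 0.05 and 80% power, the usual approximation is 7.84 × (0.25 + 0.21) / 0.2², or about 90 cells per group. A continuity correction brings that to roughly 100, which is five slides of twenty cells.

That treats every cell as independent, whereas cells on one slide share a transfection and a release. An assumed within-slide correlation of 0.02 to 0.05 would multiply the requirement by about 1.4 to 2, giving seven to ten slides. Your triplicates will give a rough sense of that variation.

Five slides per group is the minimum, and I would plan on about eight, or 160 cells per group, spread over independent transfections with knockdown and rescue run side by side.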